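When does a quality standard start hiding discoveries? Drug hunters score protein pockets by how many clusters of virtual probes they attract. A pass mark borrowed from soluble proteins fails real pockets in receptors, probably because rival sites soak up the probes.

Immunologists collect B cells with mutated antibody genes using a surface marker, GL7. Some of those cells apparently lose it as they mature, and get thrown away. Both standards describe only the familiar cases.

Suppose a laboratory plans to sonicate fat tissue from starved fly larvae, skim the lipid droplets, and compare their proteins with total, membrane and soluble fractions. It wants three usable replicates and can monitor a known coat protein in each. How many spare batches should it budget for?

That depends on what counts as failure, because a standard that good specimens can miss manufactures failures. Here the expected score is the coat protein's enrichment. In crude algal preparations, that protein can be abundant yet unenriched against every control, possibly because debris dilutes it and shed coat reaches other fractions. If flies are similar, the laboratory could keep replacing usable batches.

Budget spares from one pilot, judged by intact stained droplets and abundant coat protein. That protein's ratio should neither fail a batch nor set the candidate cutoff. Let the most abundant tenth of proteins, corrected for length, qualify regardless of enrichment, starvation response or predicted membrane anchors. Then remove obvious contaminants and localise a few unenriched leaders, which should reveal whether the algal experience carries over.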